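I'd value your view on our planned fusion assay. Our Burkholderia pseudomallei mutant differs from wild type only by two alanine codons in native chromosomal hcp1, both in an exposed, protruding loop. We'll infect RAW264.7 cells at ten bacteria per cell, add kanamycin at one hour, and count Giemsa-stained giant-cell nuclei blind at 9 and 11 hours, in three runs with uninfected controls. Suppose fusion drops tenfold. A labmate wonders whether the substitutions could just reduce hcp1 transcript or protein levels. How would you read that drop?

Your labmate's idea matters because fusion depends on the secretion system that Hcp1 helps build, so a severe shortage would give this phenotype. Alanine substitution is easiest to interpret when the residues lie outside the folded core and gene regulation is preserved. Your mutant fits both conditions: the loop is exposed, and the promoter, ribosome-binding site and copy number are native. Two codon changes could affect RNA or protein stability, but a tenfold fusion defect would probably require a substantial loss, which is unlikely from this change. An Hcp1 blot from infected cells, normalised to a bacterial protein, would check it directly.

The usual reading of a surface substitution also assumes that a residue exposed on the isolated protein stays exposed during use. Hcp1 forms rings that stack into a tube, so a protruding loop may contact neighbouring subunits. A normally abundant, folded protein could therefore fail in assembly or secretion. That would still be a loop defect, but it limits how specific your mechanistic claim can be.

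I would read the drop as good evidence that these loop residues matter for Hcp1's function in cell fusion, with reduced expression a less likely explanation. Your assay can go ahead as planned. It would not show that the loop contacts a host target or fuses membranes itself, and comparing cell-associated with secreted Hcp1 would help locate the defect.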